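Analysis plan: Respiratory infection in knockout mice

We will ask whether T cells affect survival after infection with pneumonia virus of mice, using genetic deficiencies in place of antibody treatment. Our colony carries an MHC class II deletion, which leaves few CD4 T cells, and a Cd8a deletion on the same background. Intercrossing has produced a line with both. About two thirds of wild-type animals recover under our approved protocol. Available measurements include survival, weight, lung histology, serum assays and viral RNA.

**Design.** We will study wild-type, CD4-deficient, CD8-deficient and doubly deficient mice concurrently, matched for age and sex. Including both single knockouts from the outset is the essential feature. However cells are removed, the remaining subset may cause unrestrained damage, so double knockouts could resemble wild type while both single knockouts fare badly.

**Numbers.** The single knockouts determine sample size. For 80% power with three corrected comparisons, detecting a decline to 20% survival takes about 25 mice per genotype. We want to detect a decline to 40%, so we will use 80.

**Measurements.** Reserved mice will confirm that the intended subset is missing from the lung and the other is preserved. We will weigh daily and measure lung viral RNA on day 21, since clearance can fail despite normal early loads. Late results will be reported as conditional on survival.

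**Tests.** Each knockout will be compared with wild type by log-rank test at 0.05/3. The two comparisons of double with single knockouts will also be corrected. With S denoting the proportion surviving, the interaction is S(double) − S(CD4-deficient) − S(CD8-deficient) + S(wild type), and its approximate standard error is √[ΣS(1−S)/n].

**Decisions.** A survival change in either direction in any knockout warrants further work. Changes confined to weight recovery or clearance will direct us toward disease resolution. We will stop only if intervals for all three knockouts exclude effects worth pursuing.

**Follow-up.** If a single knockout does worse than the double, we will replicate the result and assess lung injury beside viral load. Extra injury without extra virus would suggest immunopathology. Early IgG and circulating interferon gamma will be measured before we propose a mechanism.

**Limits.** Support for reversal is confined to one immunodeficient model, with differing results elsewhere, and lifelong deficiencies allow developmental compensation. Readers should judge the pattern here from survival, recovery and late virus across all four genotypes.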